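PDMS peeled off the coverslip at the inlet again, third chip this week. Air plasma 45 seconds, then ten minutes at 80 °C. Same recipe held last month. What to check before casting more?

My best bet is that the plasma treatment has drifted, so I'll check that first. A water drop should spread flat on freshly treated glass and PDMS. If it beads, I'll check chamber pressure, door seal and pump, and ask whether someone has run silanes or oils in there. Overtreatment also weakens bonds, so I'll try scraps at 20, 45 and 60 seconds, join them within a minute, bake and peel. A good bond tears the PDMS.

Next is dirty surfaces, especially if the coverslip box is new or the mould was recently silanised. I'll compare my usual glass with some washed in detergent, water and isopropanol, then dried thoroughly, and clean the PDMS with tape. If only PDMS cast against the mould fails, silane transfer is likely.

If scraps bond well, the inlet itself is the suspect. I'll look for a burr from a blunt punch, tubing pushed against the glass, or a blockage raising the pressure. Punching from the channel side with a fresh tip, leaving 3 mm to the edge and taping down the tubing should help.

For the next chip, I'll bake for 30 minutes and rest it overnight. If every scrap fails, I'll borrow another plasma cleaner before blaming the PDMS batch. Epoxy around the inlet may rescue a chip I need urgently.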